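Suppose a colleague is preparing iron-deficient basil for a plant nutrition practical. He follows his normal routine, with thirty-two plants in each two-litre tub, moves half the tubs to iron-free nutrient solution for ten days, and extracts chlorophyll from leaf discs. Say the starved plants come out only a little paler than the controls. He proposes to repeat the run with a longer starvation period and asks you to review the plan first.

Before lengthening the treatment, he should test the planting density, which now leaves about 60 ml per plant. In hydroponic Arabidopsis, sharing a solution among more plants weakens iron-deficiency yellowing. Whether basil responds that way is not established, but simply waiting longer would leave the possibility untested.

1. Set up tubs at the present thirty-two plants and at five plants, which gives 400 ml each. Include iron-free and iron-supplied tubs at both densities, with several tubs of each kind.

2. Make the deficient solution by dropping only the iron. Hold manganese and zinc at full strength as a precaution, because in Arabidopsis they contribute to the yellowing and diluting the pair lessens it. Supply the normal sulphate.

3. Treat for ten days, renewing every tub on one schedule.

4. Cut five discs of 0.35 cm diameter from the youngest leaves, and shake them in darkness in 1 ml of pure acetone until they have lost their colour.

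5. Measure absorbance at 661.6 and 644.8 nm. The sum 7.05 × A661.6 + 18.09 × A644.8 gives total chlorophyll in µg/ml. Convert this to µg/cm² by multiplying by the extract volume in millilitres and dividing by 0.481 cm², the area of the five discs.

6. Compare each starved group with its own iron-supplied control, and then compare the two densities.

If the starved basil stays green at both densities, he should look for iron carried over on roots or equipment and verify the manganese, zinc and sulphate in his solution. If it yellows clearly at both, he can keep thirty-two plants per tub. Otherwise, if the sparse tubs are yellower, he should grow the class material at five plants per tub and add tubs to make up the numbers.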